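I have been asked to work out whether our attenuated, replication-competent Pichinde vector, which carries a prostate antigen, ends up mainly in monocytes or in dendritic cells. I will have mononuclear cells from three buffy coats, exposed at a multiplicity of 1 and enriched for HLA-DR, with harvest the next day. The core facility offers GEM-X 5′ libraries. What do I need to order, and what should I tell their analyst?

Single-cell counts arise when RNA is copied into barcoded cDNA and the resulting reads match a gene in the reference. My first instinct is that copying will fail, because the primer is oligo-dT and Pichinde RNA has no poly(A) tail. Yet this kit does pick it up, by an unknown route. Designing special primers might buy some sensitivity, but I do not need them to map cell types.

Matching is where I would really lose the signal. The analyst must append all four viral genes and the antigen transgene to the human reference and use it for every library.

I will request 30,000 reads per cell or more and run a mock for each buffy coat. Mocks cannot show loose viral RNA, so I will also examine empty droplets and lymphocytes in the exposed samples, raising the cutoff if background is appreciable. Otherwise, any vector gene makes a cell positive. Roughly a third of monocytes and a tenth to a third of dendritic cells should qualify, though some may merely have swallowed particles.

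I will order the ordinary kit and compare RNA-positive fractions within each donor.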